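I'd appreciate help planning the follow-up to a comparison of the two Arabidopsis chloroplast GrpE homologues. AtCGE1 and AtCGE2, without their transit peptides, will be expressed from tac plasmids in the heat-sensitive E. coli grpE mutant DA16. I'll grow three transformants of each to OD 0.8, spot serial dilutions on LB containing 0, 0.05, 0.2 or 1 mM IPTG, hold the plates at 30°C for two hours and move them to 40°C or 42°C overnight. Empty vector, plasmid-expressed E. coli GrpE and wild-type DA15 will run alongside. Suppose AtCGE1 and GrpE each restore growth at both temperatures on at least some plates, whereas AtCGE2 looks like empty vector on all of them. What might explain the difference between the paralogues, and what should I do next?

Complementation of DA16 was established with bacterial GrpE, and relies on a protein that folds in E. coli, dimerises and engages DnaK at high temperature. A chloroplast protein need not do so. AtCGE1 evidently does, but AtCGE2 could be poorly expressed, insoluble or heat-labile, possibly because of the chosen transit peptide boundary. The plates cannot distinguish these from poor DnaK recognition.

Excess GrpE also inhibits the DnaK cycle, so overexpression might conceal rescue. However, AtCGE2 would have to miss its working range at every level from tac leakage to full induction, although both other proteins find theirs. That is unlikely, particularly without any growth deficit relative to empty vector.

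The likeliest reading is that the paralogues have diverged, with AtCGE2 less able to work with bacterial DnaK at these temperatures. It may still function in chloroplasts. The first follow-up is to blot soluble and insoluble fractions for both proteins at 30°C and after the shift. If AtCGE2 is present and soluble, the purified proteins should be compared for dimerisation, thermal stability and nucleotide exchange on both DnaK and chloroplast Hsp70. Activity only with chloroplast Hsp70 would indicate partner specificity, whereas activity lost on warming would indicate thermal sensitivity.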